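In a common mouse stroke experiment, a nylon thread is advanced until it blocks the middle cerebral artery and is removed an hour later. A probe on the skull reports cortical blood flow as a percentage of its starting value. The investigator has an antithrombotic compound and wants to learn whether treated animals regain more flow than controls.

The usual bare thread obstructs mainly mechanically, so removing it may restore most flow and conceal a working drug. Room for improvement equals 100 minus the controls' percentage recovery: recovery near 85% leaves only about 15 points.

Widening that gap requires a persistent, treatable obstruction, which suggests activating platelets with collagen. Therefore, repeatedly dip the heat-blunted thread in a 1 mg/ml fibrillar collagen suspension and air-dry it, depositing about 5 µg. Recovery near 35% would leave about 65 points. These sizes are tentative, so verify them with both thread types in untreated mice.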